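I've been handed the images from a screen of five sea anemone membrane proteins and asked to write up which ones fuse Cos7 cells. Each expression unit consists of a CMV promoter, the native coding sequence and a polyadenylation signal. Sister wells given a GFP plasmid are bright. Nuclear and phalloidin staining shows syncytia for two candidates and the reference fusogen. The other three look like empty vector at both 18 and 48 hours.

Whether a weak fusogen produces visible syncytia can depend on what else its construct carries. I would distrust these blanks if IRES-GFP followed the coding sequence, or if a tag were attached, and would repeat them with the bare gene.

Here, though, each native protein already has its transcript to itself, and GFP went into different wells. There is nothing to remove. The reference also shows that these cells can fuse. I'll score the images as they stand: two candidates are fusogenic, and three show no detectable fusion under these conditions.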